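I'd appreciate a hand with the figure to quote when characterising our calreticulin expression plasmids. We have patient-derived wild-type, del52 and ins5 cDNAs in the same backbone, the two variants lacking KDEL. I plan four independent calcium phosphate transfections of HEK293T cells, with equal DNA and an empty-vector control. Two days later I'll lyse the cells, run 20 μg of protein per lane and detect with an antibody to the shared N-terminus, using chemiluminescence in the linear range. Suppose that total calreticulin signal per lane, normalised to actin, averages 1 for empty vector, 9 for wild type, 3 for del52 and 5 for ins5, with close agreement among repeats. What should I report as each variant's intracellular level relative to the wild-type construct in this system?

Your N-terminal antibody also detects the cells' own calreticulin, so every lane includes an endogenous contribution. The empty-vector lane puts that at 1 unit. Subtracting it leaves 8 units from the wild-type construct, 2 from del52 and 4 from ins5, which gives 2/8 and 4/8 for the variants. Dividing the raw totals would give 33% and 56%, overstating both.

The subtraction assumes that endogenous calreticulin stays roughly constant. Even if it rose by half in the variant lanes, they would come to about 19% and 44%, leaving the order and general size of the reductions intact.

You might wonder whether transient overexpression produces differences that would not occur in cells naturally carrying these mutations. That would matter if you were estimating levels in patients' megakaryocytes, but you are characterising what these plasmids yield in HEK293T cells, and you are measuring exactly that. The constructs share a backbone, DNA dose and harvest time. Calcium phosphate efficiency does vary, but chance variation is unlikely to give closely agreeing twofold and fourfold differences in four independent transfections.

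Lower intracellular levels also make sense for proteins without KDEL, since they are no longer efficiently retrieved to the endoplasmic reticulum and can be secreted. Your figure describes the amount present in the cells, whatever the balance of synthesis, secretion and degradation behind it.

For the error bars, do the subtraction and division within each experiment, then give the mean and standard deviation of the four ratios. I would write: "Two days after transfection of HEK293T cells, intracellular del52 and ins5 levels were approximately 25% and 50%, respectively, of the wild-type construct level, after normalisation to actin and subtraction of the empty-vector signal."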